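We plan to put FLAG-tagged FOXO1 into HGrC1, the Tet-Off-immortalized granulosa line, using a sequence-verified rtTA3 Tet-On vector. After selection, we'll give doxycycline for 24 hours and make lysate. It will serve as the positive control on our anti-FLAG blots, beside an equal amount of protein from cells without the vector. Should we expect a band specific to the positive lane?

You're adding a switch to cells that were engineered before, and machinery left in a stock can do work that gets credited to a treatment. HGrC1 does express the Tet-Off activator tTA, which drives Tet-responsive promoters without doxycycline. Your protein will therefore be present before treatment, and the drug will probably add little.

That misleads only when a conclusion depends on expression being off beforehand. Your negative lane comes from cells with no tagged gene for tTA to activate. Your positive lane needs only to contain the protein, whichever activator produced it, and rtTA3 takes over when doxycycline releases tTA.

So yes, expect a band at the tagged protein's size in that lane alone. Treat for 24 hours, harvest and load equal protein, just as you planned.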